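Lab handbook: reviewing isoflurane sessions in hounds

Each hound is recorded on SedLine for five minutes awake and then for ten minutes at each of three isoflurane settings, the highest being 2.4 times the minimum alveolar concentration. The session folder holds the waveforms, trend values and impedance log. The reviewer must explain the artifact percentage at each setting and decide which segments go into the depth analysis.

1. Read raw EEG, suppression ratio and muscle activity at every setting, because low artifact can accompany heavy suppression.
2. Retain flagged segments that are nearly flat with minimal muscle activity and acceptable impedance. SedLine sometimes flags suppression in still dogs, so deleting these understates depth.
3. Recheck the pattern whenever the drug changes. Artifact at peak suppression tends to average below awake values with isoflurane and propofol but well above them with sevoflurane, although evidence is scant and the cause unknown.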